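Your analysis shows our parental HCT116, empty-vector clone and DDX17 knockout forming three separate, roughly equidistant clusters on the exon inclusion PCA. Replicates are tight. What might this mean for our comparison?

Most likely, clonal variation is affecting splicing about as much as DDX17 loss, so comparing the knockout with either control alone mixes the two. Vector or selection effects could contribute too. Tight replicates only show that each line is consistent.

- First check whether the clusters track preparation batch, RNA quality or depth. If so, regrow and process the lines together.
- Blot DDX17 in the empty-vector clone against parental lysate dilutions. If it is low, that comparison could miss real targets, so choose a clone nearer the parental level.
- For now, prioritize exons that shift the same way against both controls (at least 10 percentage points, FDR below 0.05) while the controls agree. Known DDX17 targets among them would be reassuring.
- To establish causality, re-express DDX17 at the parental level or add two more independent clones per genotype. A 72-hour knockdown in parental cells is the quickest check, though DDX5 can compensate.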